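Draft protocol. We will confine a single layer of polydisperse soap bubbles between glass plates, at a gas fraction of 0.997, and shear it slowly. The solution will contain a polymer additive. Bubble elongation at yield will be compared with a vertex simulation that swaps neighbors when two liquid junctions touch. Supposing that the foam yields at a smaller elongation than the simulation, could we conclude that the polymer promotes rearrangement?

Comments. The baseline here is a rule, which assumes that a slowly driven change runs smoothly to its geometric endpoint. But the pace imposed on a whole sample need not hold for each small part. If a part gives way before the endpoint, a model that waits will be late, and the gap will be credited to whatever was being tested.

In dense, confined emulsions, a contact can collapse while its flat part is still about one junction width long, even without adhesion. The reason is unknown, so for soap films this is only a suspicion. If they do likewise, however, your simulation will yield too late for a foam with no additive at all, and the polymer will get credit it hasn't earned. Test the touching rule before concluding anything:

1. Film many swaps with and without polymer, recording flat length, junction width and the separation of junction centers.
2. Take the onset of rapid collapse as the threshold, and see whether it holds at other frame rates and shear rates.
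3. Simulate several cutoffs with matching polydispersity and strain amplitude, and compare the one that reproduces yielding with the filmed threshold.
4. Credit the polymer only with a difference between the two foams at the same measured gas fraction.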